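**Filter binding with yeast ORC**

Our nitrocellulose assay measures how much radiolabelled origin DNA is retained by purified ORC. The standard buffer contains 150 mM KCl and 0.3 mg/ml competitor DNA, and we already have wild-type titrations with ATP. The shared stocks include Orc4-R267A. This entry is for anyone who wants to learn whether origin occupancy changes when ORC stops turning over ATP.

Use wild-type ORC with ATPγS as the hydrolysis-suppressed sample. Orc4-R267A gives normal-looking footprints in mild buffer, but loses the roughly sevenfold ATP stimulation in stringent gel shifts, so it could make hydrolysis seem necessary for binding.

1. Titrate wild type with ATP and ATPγS in parallel. Expect similar curves, because both nucleotides support origin binding.
2. Prepare a nucleotide-free series, adding apyrase before ORC so that stray ATP cannot raise the baseline.
3. Include an Orc1 Walker A mutant and DNA with a disrupted ORC site to check nucleotide dependence and specificity.
4. Subtract protein-free background, divide retained counts by input, and normalise to that day's wild type with ATP so that runs are comparable.
5. Validate R267A under all three nucleotide conditions before using it, since buffer effects have not been separated from assay format. Below saturation, equal retention with and without ATP means stimulation is lost. A defect absent from wild type with ATPγS should not be assigned to hydrolysis.
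6. Check turnover in long incubations, because ATPγS is slowly hydrolysed. Measure dissociation separately if needed, because equal occupancy does not guarantee equal lifetimes.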